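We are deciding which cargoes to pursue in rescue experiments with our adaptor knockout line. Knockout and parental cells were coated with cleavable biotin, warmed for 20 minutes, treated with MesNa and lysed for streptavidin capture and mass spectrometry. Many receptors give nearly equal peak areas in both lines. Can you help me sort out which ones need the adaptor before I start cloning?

Most people would divide knockout by parental signal, but surface biotin surviving MesNa can hide real defects. In each line, measure the residual fraction r in never-warmed, stripped cells and background-corrected uptake f. Contamination is r(1 − f)/[f + r(1 − f)]. If it matters, rerun, masking intact, stripped, quenched cells with 25–50 µg/mL streptavidin for 30 minutes on ice and washing five times before lysis. Results vary between labs, so confirm that background falls while internal signal persists. Subtract identically processed never-warmed controls per peptide, then compare uptake relative to surface abundance.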